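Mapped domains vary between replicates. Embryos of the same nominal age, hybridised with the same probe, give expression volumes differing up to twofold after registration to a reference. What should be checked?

Check staining and thresholding first, since a domain only 26% wider in each direction has twice the volume.

1. Vary the threshold by 10 to 20%. If volumes swing widely, subtract background and use a fixed fraction of each embryo's unsaturated peak signal. Develop future replicates together for equal times.
2. Restage by somite count or limb shape. If volume tracks stage, use narrower groups.
3. Compare volumes before and after registration. If the spread increases, check voxel sizes, reduce warping and register on anatomy alone.
4. Section a weakly stained embryo. Staining confined to the surface suggests poor penetration, so standardise fixation and proteinase K treatment.

If differences persist, they may be biological. Confirm with HCR, and map the fraction of embryos expressing at each position.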